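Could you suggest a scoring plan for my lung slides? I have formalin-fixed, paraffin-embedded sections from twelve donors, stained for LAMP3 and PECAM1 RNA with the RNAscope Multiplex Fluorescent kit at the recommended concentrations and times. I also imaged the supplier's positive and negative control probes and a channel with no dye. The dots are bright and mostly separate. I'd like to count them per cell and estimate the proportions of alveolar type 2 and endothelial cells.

You can score the slides you have. I would revisit the amplification if they had been developed overnight by hybridization chain reaction, where 60 nM hairpins can add nonspecific spots and 6 nM is worth testing. Your RNAscope kit uses sequential amplifier binding and tyramide deposition, with no polymerizing hairpins, so that adjustment does not apply. Keep the recommended conditions.

1. Check both control probes against the supplier's acceptance criteria to confirm usable RNA and acceptable background.
2. Segment the nuclei and expand their outlines slightly to take in nearby cytoplasm.
3. Use your undyed channel to remove autofluorescent objects, particularly red cells and pigmented macrophages.
4. Detect dots with consistent settings across donors, recording integrated intensity for any unresolved clusters.
5. Set each marker's cutoff above nearly all the counts in negative-control cells, then review it on image overlays.
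6. Confirm that PECAM1 cells follow vessels and capillaries, that LAMP3 cells look like cuboidal alveolar cells, and that few carry both labels.
7. Divide each class by all retained cells, treating the donor as the replicate.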